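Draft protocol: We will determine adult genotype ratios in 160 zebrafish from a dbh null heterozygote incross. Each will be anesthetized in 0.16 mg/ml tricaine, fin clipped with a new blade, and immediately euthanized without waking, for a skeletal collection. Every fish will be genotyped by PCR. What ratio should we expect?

Comments: DNA carried over on instruments is the usual concern, but a new blade for each fish deals with that.

A uniform dose given to unidentified genotypes can distort a ratio if it kills one class and only survivors are counted. Adult dbh homozygotes do often die after this dose, for reasons unknown, which is why ungenotyped fish that are meant to recover should get 0.08 mg/ml.

Here, though, none is meant to recover, and all are counted. A homozygote that dies in the bath gives the same genotype as one euthanized a minute later. Since homozygotes reach adulthood in Mendelian proportions, the protocol can stand.

1. Anesthetize at 0.16 mg/ml, clip and euthanize as drafted.
2. Genotype all 160 samples.
3. Expect about 40 wild types, 80 heterozygotes and 40 homozygotes, with a standard deviation of about 5.5 on the homozygote count.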